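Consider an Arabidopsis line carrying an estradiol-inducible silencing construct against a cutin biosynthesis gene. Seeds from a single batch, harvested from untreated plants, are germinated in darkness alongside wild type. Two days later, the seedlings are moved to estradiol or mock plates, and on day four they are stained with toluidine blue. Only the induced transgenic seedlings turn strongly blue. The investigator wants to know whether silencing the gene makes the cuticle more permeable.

Seedling staining can mislead when the question concerns the cuticle built in the seed, because a barrier that works in the embryo may fail after germination. That question calls for staining dissected, fully expanded but immature embryos. Here, however, silencing began after germination, and induced and mock seedlings share the same embryonic history. Seedlings are therefore the right material. Proceed as usual: flood the plates for one minute with 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween 20, rinse gently, and compare treatments. The staining supports increased permeability to this dye after silencing.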